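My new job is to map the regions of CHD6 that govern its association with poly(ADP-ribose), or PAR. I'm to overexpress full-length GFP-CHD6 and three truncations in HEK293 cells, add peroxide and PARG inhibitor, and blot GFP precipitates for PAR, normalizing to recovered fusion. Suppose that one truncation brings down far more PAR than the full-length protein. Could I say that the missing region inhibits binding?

Each construct would be fishing in a pool of ligand that it can itself alter. When baits change their partner's abundance unequally, differences in supply pass for differences in affinity, and normalizing to bait doesn't correct that.

Excess full-length CHD6 strongly lowers peroxide-induced PAR despite PARG inhibition. A truncation might simply have lost that effect, and I would have invented an inhibitory domain. I can't predict which fragments still suppress.

I'll therefore measure total PAR for every construct and GFP alone, with and without 1 mM peroxide for an hour, in 5 µM PARG inhibitor. If the supplies differ, I'll offer matched amounts of each fusion, in extracts, to one batch of biotin-PAR beads and blot inputs and eluates for GFP. Biotin-only beads will show background, and GFP-CHD4 will check the capture. I'll assign a role to the region only if the difference survives there.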